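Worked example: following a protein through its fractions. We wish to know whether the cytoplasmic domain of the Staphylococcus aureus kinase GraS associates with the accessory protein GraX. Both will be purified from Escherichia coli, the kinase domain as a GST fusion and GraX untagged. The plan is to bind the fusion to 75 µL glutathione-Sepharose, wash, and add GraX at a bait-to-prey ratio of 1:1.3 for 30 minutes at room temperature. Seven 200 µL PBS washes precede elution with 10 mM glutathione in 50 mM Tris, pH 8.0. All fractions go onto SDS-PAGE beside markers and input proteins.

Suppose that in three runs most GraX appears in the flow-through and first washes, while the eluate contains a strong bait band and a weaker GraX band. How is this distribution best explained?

Let's follow GraX through the tubes. We add 1.3 molecules per bait molecule, so even perfect one-to-one binding would leave about a quarter unbound. We see much more than that escape, which we would expect if the concentrations are near or below the dissociation constant, or if only some of the bait is folded correctly. Each wash then removes free GraX and lets more complex dissociate. Finally, glutathione releases the fusion with whatever remains attached. The larger fusion also takes up more stain per molecule, exaggerating the difference between the bands.

Could the eluted GraX just be leftover liquid? Seven washes total 1.4 mL, nearly nineteen bed volumes. If each dilutes free protein roughly threefold, we retain less than a thousandth, too little to explain a clear band. A blank last wash followed by GraX reappearing in the eluate would dispose of that idea.

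Could GraX instead be sticking to the resin or to GST? Protein adsorbed to Sepharose would have to survive all those washes and then leave under a mild buffer change, which is unlikely to supply much. Binding to GST would give co-elution, and our fractions cannot distinguish it from binding to GraS. However, most soluble proteins leave little on GST after this much washing, and we have no particular reason to think GraX is an exception. A matched GST-only column checks this, and it would need to retain a comparable amount to overturn our reading.

So our best explanation is that GraX associates directly with the GraS cytoplasmic domain, with only part of it remaining bound through the washes. Unbound and readily released GraX appears early, and the surviving complex elutes with glutathione. That fits a modest-affinity interaction, with the GST-only lane confirming specificity, although we cannot read an affinity or stoichiometry from these band intensities.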